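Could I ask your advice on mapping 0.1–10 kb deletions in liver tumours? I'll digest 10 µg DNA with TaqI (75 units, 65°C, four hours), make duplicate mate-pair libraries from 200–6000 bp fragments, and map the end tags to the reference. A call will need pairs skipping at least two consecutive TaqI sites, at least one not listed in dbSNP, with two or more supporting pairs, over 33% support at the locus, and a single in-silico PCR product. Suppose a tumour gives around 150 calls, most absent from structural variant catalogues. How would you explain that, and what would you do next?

Let's follow the DNA through the tube and ask what could make two tags skip sites that are really there. TaqI recognises TCGA, but CpG methylation does not block it, so altered tumour methylation is harmless. Four hours at 65°C causes too little base damage to matter. Carried-over salt or phenol could slow cutting, but we have a nominal 30-fold overdigestion. If roughly 1% of sites escaped, two neighbours would escape together in about one molecule in 10,000. Even allowing for correlated failures, that would rarely supply two pairs and over a third of the local support.

Point mutations deserve more attention, because CpG is mutable and a lost site stays uncut in every copy of that allele. We need two adjacent losses, though, with at least one absent from dbSNP. Taking roughly a million sites, an uncatalogued loss at one in several thousand, and a 1% chance of a lost neighbour, we get a handful of calls. Those rates would have to be tens of times higher to explain 150.

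Then the ligase can join unrelated fragments during library construction. Random partners will seldom map within 10 kb in the correct orientation, much less recur, and requiring a single in-silico product limits misplacement in repeats.

So we would read most of the 150 as real deletions, probably mainly inherited. Any genome carries hundreds or more in this size range, and catalogue coverage of smaller deletions is uneven, so being unlisted does not make a call somatic. Next, we would run PCR across 20 to 30 representative calls in undigested tumour and matched normal DNA, then Sanger sequence the junctions. True deletions will give shortened products, whereas lost or uncut sites will give reference-length ones. We would then screen the remainder against the normal DNA and pursue those confined to the tumour.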